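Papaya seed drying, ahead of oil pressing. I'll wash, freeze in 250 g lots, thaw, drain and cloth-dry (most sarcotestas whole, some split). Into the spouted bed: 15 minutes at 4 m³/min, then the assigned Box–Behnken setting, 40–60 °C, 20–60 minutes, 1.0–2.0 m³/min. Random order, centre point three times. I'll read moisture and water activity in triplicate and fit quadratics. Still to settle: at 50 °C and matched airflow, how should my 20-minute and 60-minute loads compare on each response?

Split sarcotestas are sticky and lose water faster than whole ones, so could the mixture blur the comparison? It would have to differ substantially between loads. Each 250 g lot holds thousands of identically handled seeds, so the proportions should be similar, and the opening 15 minutes of strong airflow should loosen clumps. Random order keeps leftover differences from tracking drying time, and the centre points will estimate that scatter, which should be small beside 40 extra minutes of drying.

The 60-minute loads should have both lower moisture and lower water activity. Moisture should fall fastest early, then taper. Water activity will lag, dropping more steeply once the free water has gone.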